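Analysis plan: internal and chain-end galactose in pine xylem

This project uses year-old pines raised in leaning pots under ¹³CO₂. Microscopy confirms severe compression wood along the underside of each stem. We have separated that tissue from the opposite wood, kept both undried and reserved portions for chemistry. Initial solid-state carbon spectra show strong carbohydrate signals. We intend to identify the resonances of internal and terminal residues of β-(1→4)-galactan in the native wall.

Rationale. Keeping compression wood undried does not make its galactan behave like that of primary walls. The chains remain relatively immobile and disordered, producing broad resonances that overlap cellulose. Selecting for mobility would miss much of this galactan, and INADEQUATE would trace only parts of a residue, even with cross polarisation (CP). We will instead connect the carbons by proton-driven spin diffusion (PDSD) and remove the overlap using opposite wood.

Preliminary check. The approach has been established in only one pine species. We will therefore compare 1D CP spectra against direct-polarisation spectra with 2 s and 20 s delays. Broad carbohydrate signals throughout will confirm our choice. Sharp galactan signals favoured at 2 s would send us to direct-polarisation INADEQUATE.

Acquisition. Both woods will undergo identical 2D ¹³C–¹³C CP-PDSD at 600 MHz, room temperature and 12 kHz spinning. The ramped contact will last 1 ms, the recycle delay 2 s and indirect acquisition about 7 ms. Mixing is fixed at 30 ms to favour transfer within residues, because 400 ms would add peaks from nearby polymers.

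Processing. Each spectrum will receive 50 Hz exponential broadening along the direct axis and a squared sine bell along the indirect axis.

Primary analysis. We will slice both spectra at galactose C4, using 78.5 ppm for internal, 4-linked residues and 69.5 ppm for terminal residues. Each pair will give:

difference = compression slice − k × opposite slice

The starting k will be the compression-to-opposite intensity ratio of cellulose C4 at 89 ppm. We will repeat the subtraction with larger and smaller values and read shifts only from peaks whose positions persist.

Validation. Each difference must account for a whole galactose residue. Internal residues should show C1 around 105 ppm, C2, C3 and C5 between 72 and 76 ppm, and C6 around 62 ppm. Breadth alone will not disqualify a peak. Sugar analysis of the reserved portions will test for enrichment independently.

Reporting. We will present assignments only, since galactan in the reference and differences in other polymers prevent quantification.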